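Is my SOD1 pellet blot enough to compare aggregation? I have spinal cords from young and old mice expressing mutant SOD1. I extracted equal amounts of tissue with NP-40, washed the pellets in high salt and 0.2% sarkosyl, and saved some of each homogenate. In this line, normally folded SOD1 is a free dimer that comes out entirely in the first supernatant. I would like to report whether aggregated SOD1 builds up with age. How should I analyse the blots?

Best answer: Your preparation suits this question, so compare the pellets as planned.

Washes like yours become misleading when the working form of a protein binds something large, such as F-actin. Actin survives them and can carry its partners into the pellet, where a loss of normal binding may hide a gain in aggregates. Such targets need a harsher preparation, shown to remove the partner while keeping a known aggregate.

You say that folded SOD1 is a free dimer and leaves in the first supernatant. There is therefore no large functional pool in your pellet to confuse the comparison. Harsher washing could simply cost you real aggregates.

Load pellets from equal amounts of starting tissue, put both ages on each gel, and keep exposures in the linear range. Blot the homogenates too, and divide each animal's pellet signal by its total SOD1 signal, allowing for the fraction loaded. Compare these ratios with the mouse as the unit of replication. A higher ratio in old animals means more detergent-insoluble SOD1 and supports increased aggregation.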